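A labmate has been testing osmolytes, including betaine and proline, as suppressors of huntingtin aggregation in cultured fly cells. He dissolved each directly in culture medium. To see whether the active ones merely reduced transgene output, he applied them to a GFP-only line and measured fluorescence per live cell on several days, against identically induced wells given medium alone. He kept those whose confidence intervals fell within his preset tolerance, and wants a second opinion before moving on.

His reading is sound, and he can proceed to dose-response experiments. Matching a control becomes doubtful when that control might itself suppress the reporter. This can happen in RNAi screens, where a non-targeting dsRNA may accidentally silence a host gene and make hits with reduced expression look normal. Here the comparison wells contained only medium, which is also the solvent for his compounds, so they already represent untreated expression. No further baseline validation is needed. He can report that the retained osmolytes preserve reporter expression within his stated tolerance.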